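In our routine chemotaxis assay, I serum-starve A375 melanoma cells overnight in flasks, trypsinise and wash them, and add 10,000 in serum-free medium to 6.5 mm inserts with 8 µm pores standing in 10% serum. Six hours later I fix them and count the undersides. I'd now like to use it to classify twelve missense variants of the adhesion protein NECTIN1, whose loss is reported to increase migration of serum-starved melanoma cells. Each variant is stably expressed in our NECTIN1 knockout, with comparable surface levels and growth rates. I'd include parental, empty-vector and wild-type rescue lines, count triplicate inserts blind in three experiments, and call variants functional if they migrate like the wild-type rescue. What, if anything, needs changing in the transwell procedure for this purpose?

Your comparable surface levels and growth rates, together with the short assay, largely dispose of trafficking and proliferation as explanations for different counts. Blinding and the rescue controls cover scoring bias and the knockout background. What remains is whether wild-type NECTIN1 gets a chance to act in the insert.

NECTIN1 binds partners on neighbouring cells, so I would expect its restraint on migration to depend on contact. Any junctions formed during starvation in the flask are broken by trypsinisation. You then spread 10,000 cells over about 33 mm², giving each roughly 3,300 µm². Assuming a footprint of 300 to 500 µm², they cover only 10 to 15% of the membrane, and many could reach a pore without touching another cell.

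That suits single-cell chemotaxis, but it risks leaving wild-type NECTIN1 as unengaged as a binding-defective variant. Both would then migrate alike and meet your definition of functional. Your empty-vector control would expose the problem, but only after you had run an uninformative panel.

Simply adding more suspended cells would increase contact, but they could start crossing before junctions formed or any trypsin-cleaved protein was replaced. Serum from below would also begin reaching them during that time, weakening the starved state in which the effect is reported. Letting contacts form during starvation on the membrane addresses these problems together.

I would therefore seed the inserts near confluence, starting at roughly 60,000 to 100,000 cells, let them attach, and starve them there overnight with serum-free medium in both chambers. Then start the six hours by moving them into 10% serum. Before testing the variants, confirm in this format that empty-vector cells clearly outmigrate the wild-type rescue at countable densities, including inserts fixed at time zero to measure overnight crossing. Classify the twelve variants only once that separation is established.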